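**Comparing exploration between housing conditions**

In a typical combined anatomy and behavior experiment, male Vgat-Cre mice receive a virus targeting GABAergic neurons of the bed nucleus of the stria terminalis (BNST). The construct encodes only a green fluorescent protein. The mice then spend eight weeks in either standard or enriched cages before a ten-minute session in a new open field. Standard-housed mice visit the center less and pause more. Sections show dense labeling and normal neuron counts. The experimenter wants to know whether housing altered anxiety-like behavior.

Begin by asking what the virus did to the cells. When GABAergic neurons of the BNST or central amygdala are chronically destroyed, mice can become epileptic within one to two months, probably because the posterior basolateral amygdala loses inhibition. Pauses in a new arena may then be seizures or their aftermath, and interpreting them takes video with EEG during the session.

Here the construct carries only a fluorescent label, and the neurons are still present. There is no ablation to raise that concern, so the standard behavioral analysis is appropriate and electrodes are unnecessary.

1. Confirm that both groups were tested under the same lighting, at similar times of day and with the same handling. Code the videos so that the scorer does not know the housing condition.
2. Define the center once for all animals, for example as the central square covering a quarter of the floor. Fix a single speed threshold and minimum duration for immobility.
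3. Extract center time, center entries, total distance and immobile time. Check the tracking against several clips scored by hand.
4. Compare center time as the primary outcome. Because housing was assigned by cage, analyze cage means or fit a mixed model with cage as a random effect. Give the difference and its confidence interval.
5. Examine general activity. A mouse that walks less will also enter the center less, so compare the fraction of total distance traveled in the center as well.
6. Report any exclusions, such as failed tracking or poor recovery from surgery, using the same criteria for both groups.

If standard-housed mice avoid the center beyond what their overall activity explains, report greater anxiety-like behavior in the open field relative to enriched mice. If all measures simply follow distance traveled, report a difference in activity.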